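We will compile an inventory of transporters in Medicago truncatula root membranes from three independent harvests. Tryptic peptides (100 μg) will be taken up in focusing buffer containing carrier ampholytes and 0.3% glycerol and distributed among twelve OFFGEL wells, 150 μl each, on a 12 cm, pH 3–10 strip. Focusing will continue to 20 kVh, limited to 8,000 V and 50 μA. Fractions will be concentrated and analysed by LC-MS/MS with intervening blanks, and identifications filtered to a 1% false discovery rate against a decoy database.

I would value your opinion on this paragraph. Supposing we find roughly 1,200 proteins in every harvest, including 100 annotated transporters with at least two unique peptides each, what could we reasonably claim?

Let's start with what each well holds. We average about 8 μg of peptide, ample for nanoLC injections of roughly 1 μg. Glycerol won't evaporate, but 0.3% of 150 μl is only 0.45 μl, or about 2% after redissolving in 20 μl. That is too little to spoil loading, and routine C18 clean-up removes it along with much of the ampholyte.

Could the current limit leave focusing unfinished? At 50 μA we dissipate at most 0.4 W, and residual salt would hold the voltage down. At an average of roughly 1,000 V we need 20 hours, but our volt-hour endpoint allows for that. Some spread between wells would cost depth without invalidating identifications.

Then we have false matches. A 1% protein-level rate means about 12 among 1,200. A peptide-level threshold could allow several times more, so we should specify which we mean, but very few would recur with two unique peptides in all three harvests.

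The paragraph is sound. If the identities agree across harvests, we can claim a reproducible, partial inventory of about 1,200 proteins in root membrane preparations, including 100 confidently identified, annotated transporters. It would not establish their activity, abundance or particular membrane, or the absence of undetected transporters.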